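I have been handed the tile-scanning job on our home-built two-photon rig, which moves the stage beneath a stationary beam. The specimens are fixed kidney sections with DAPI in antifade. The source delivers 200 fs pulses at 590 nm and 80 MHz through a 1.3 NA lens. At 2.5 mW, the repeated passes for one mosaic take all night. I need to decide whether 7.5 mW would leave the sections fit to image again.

My instinct says 27 times faster fading, but that assumes cubic bleaching, which I cannot assume for DAPI. Here I should expect a bleaching exponent above 1 and at most 2, against about 1.7 for signal. Each pass would fade 3–9 times more, but I would need up to 6.5 times fewer passes, leaving total bleaching roughly unchanged. Support for these estimates is slim, and saturation could worsen things. I will measure fading rate divided by signal on fresh tiles at 2.5, 5 and 7.5 mW, then choose the fastest tolerable setting.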